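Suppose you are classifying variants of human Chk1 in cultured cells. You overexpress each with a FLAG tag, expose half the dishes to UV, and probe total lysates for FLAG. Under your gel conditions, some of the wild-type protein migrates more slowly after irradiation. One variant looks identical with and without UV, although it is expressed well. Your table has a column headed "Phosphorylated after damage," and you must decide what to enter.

For now, enter "unresolved." When a protein is overexpressed, only a small share may be modified, and a mutation can shrink that share until the slower band is invisible. Your wild-type lane cannot tell you whether a weaker response would show.

You need both to concentrate the protein and to detect the phosphate directly. Prepare untreated and irradiated cells carrying the variant, wild type, S345A or empty vector. Lyse them cold with phosphatase and protease inhibitors. Immunoprecipitate with anti-FLAG, checking that Chk1 is depleted from the lysate. About 10 mg of total protein is a starting point, but that amount comes from fission yeast, so confirm that it suits your cells. Divide the eluate between two blots, one for human phospho-S345 Chk1 and one for FLAG.

Even a faint phospho-specific band means yes if UV reproducibly induces it. Its absence counts only when recovery is comparable to wild type, wild type responds, and both negative controls lack the signal. Then write "no detectable S345 phosphorylation," since you have tested no other site.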